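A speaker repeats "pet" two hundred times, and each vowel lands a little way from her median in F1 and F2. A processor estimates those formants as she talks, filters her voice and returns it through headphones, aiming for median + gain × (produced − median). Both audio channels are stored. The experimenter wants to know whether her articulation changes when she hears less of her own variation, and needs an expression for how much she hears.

Let x be her true deviation, e the estimation error and f the filtering error. The processor adds (gain − 1)(x + e) + f, giving

heard deviation = gain × x + (gain − 1)e + f.

Under magnification, the first term can dominate. At gain 0 only errors remain, possibly half as large as natural deviation, although this depends on the implementation.

Therefore, track both channels independently offline, and divide mean heard by mean produced F1–F2 distance from her baseline median, in cents. Start at gain 0, increasing it only if that ratio is clearly below the fraction wanted.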